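In the spleens of LysM-EGFP knock-in mice with established systemic Listeria infection, neutrophils and monocytes have such similar EGFP levels that brightness cannot tell them apart. In uninfected mice, neutrophils are bright and monocytes are intermediate. Carrying that familiar rule into infection mislabels cells and risks crediting one subset with the other's behaviour.

**What should I call the green cells?**

By default, report cells identified only by EGFP in infected mice as myelomonocytic cells. This workable approach avoids wrong labels, but leaves each subset's contribution unknown.

**Why do the levels converge?**

The cause is unproven. Individual cells might change their reporter expression, or incoming cells of different brightness might replace the resting population. The advice is the same either way.

**Where does this apply?**

It holds in the spleen on a C57BL/6 background, and you should allow for it at one to two days after infection. Its onset and reversal are uncertain, so check before trusting brightness in the first hours or after clearance. Do the same for other tissues, inflammatory stimuli or reporters.

**How do I check my own experiment?**

Stain cells from about three uninfected and three infected mice, using your tissue, dose and time point, for viability, CD11b, Ly6C and Ly6G. Use clone 1A8 for Ly6G, because the anti-Gr-1 antibody RB6-8C5 stains both subsets and could exaggerate overlap. Gate neutrophils and monocytes without EGFP, then overlay their EGFP histograms at identical, unsaturated settings. If they separate in both groups, set a threshold for your condition and confirm it on the microscope. Otherwise, keep pooling them or add a subset label.

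**What if I need to attribute an effect to one subset?**

One workable recipe is to inject RB6-8C5 intraperitoneally 5 hours before infection and assay 48 hours after infection. Use 125 µg to deplete neutrophils, or 250 µg to deplete both neutrophils and inflammatory monocytes, and confirm selectivity in your mice. Neither dose removes monocytes alone. Depletion also raises bacterial load roughly 30- to 1,000-fold, so it changes the infection you are studying.

Unless independent markers confirm that brightness separates the subsets under your conditions, do not name either one from EGFP alone.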